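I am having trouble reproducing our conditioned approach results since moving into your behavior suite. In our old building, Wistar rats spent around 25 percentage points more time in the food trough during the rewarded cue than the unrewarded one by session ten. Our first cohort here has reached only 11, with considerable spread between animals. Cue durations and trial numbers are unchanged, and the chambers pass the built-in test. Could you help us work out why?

My first suspicion is that the cues are harder to distinguish here, assuming they're auditory. Background noise or sound from neighboring chambers can blur them, and the built-in test won't detect that. Measure levels inside each box with fans running, aiming for your old settings or roughly 10 dB above background. Then record in a silent box while its neighbors run. If cues carry, improve the insulation or synchronize trials.

Next I'd check motivation and disturbance. Compare percentage of free-feeding weight, feeding time, pellets, supplier and light cycle with your old records. Feed after sessions, and allow a week's acclimation plus several days of handling. Also count 20 pellet deliveries per box and compare trough readings with video, since a dispenser can fire without delivering.

Your existing data should narrow this down quickly. Plot rewarded, unrewarded and pre-cue time separately, by chamber and running order. High responding to both cues suggests poor discriminability, while low responding with leftover pellets suggests motivation or stress. Poor scores clustered by box point to equipment, and clustering by time suggests feeding or room traffic.

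Also score each rat's entries and first-entry latency, in both old and new data. Even identically trained cohorts can favor different measures, and time underrates rats that make brief visits or simply arrive sooner. If discrimination holds up on those, the drop may reflect response style, so report all three.

Fix what turns up and give this cohort four or five more sessions, as they may simply be slower. If the gap persists across measures, pilot about eight new rats under matched conditions before a full experiment, since one weak cohort can be batch variation.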